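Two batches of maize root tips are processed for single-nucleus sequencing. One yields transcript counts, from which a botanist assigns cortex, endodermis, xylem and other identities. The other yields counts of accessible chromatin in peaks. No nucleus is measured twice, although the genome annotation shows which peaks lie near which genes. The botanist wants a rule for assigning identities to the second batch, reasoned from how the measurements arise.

The obvious objective, integration loss + λ × RNA label cross-entropy, has a flaw: its second term scores no ATAC nucleus. Each assay gives a different, partial view of cell state, so that term can fall by exploiting distinctions that accessibility lacks. Transfer, however, requires ATAC nuclei to land beside matching RNA nuclei. Better RNA separation therefore need not improve it. This mechanism is unproven, but the term usually brings no gain and tends to hurt GLUE. Hence set λ = 0, integrate, and let each ATAC nucleus's 30 nearest RNA neighbors vote. Raise λ only if independently labeled, held-out maize ATAC nuclei show a repeatable gain.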